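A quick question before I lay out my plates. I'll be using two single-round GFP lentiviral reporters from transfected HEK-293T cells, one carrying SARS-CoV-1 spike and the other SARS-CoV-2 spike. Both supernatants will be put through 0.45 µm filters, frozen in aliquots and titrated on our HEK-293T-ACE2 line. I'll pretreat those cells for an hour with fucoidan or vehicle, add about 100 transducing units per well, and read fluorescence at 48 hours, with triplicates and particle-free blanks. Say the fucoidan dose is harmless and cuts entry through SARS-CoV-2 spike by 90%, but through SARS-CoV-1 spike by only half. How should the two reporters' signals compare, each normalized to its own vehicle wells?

Each single-round entry event has a roughly constant chance of producing a GFP-positive cell. With about 100 transducing units among thousands of cells, double hits are rare, so signal should be proportional to entry. Normalizing each reporter to its own vehicle wells cancels differences in titre.

Spike-independent uptake or carried-over GFP could add a floor that particle-free blanks would miss. It would have to reach roughly a tenth of the vehicle signal to nearly double the lower reading. That is unlikely here, because particles lacking a functional envelope protein transduce very poorly, and carried-over protein is faint at 48 hours compared with newly expressed GFP.

The small number of positive cells does favour counting them by imaging, since whole-well fluorescence could struggle to separate about ten green cells from background. This affects precision without changing the expected ratio.

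After blank subtraction, the SARS-CoV-2 reporter should read about 10% of its vehicle signal and the SARS-CoV-1 reporter about 50%. The normalized SARS-CoV-1 signal should therefore be about five times higher, corresponding to roughly 50 versus 10 transduction events per treated well.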